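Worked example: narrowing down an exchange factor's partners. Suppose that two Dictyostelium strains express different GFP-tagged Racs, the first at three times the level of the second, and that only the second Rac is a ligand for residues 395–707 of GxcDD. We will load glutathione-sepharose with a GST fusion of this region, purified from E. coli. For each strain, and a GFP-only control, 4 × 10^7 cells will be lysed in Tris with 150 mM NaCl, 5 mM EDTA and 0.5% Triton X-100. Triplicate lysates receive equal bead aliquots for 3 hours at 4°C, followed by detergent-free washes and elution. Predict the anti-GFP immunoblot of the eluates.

The eluates from the second strain should show a clear band at roughly 50 kDa, the combined size of GFP and Rac, in all three replicates. The first Rac should be absent or faint, as should free GFP at about 27 kDa.

Exchange factors generally bind most tightly to nucleotide-free GTPases. EDTA removes the magnesium that holds the nucleotide in place, so the lysis buffer favors capture of the true partner, and three hours allows ample time for binding.

Could the more abundant first Rac stick well enough to look like a partner? Tripling its concentration would roughly triple its background, but binding takes place in 150 mM salt and 0.5% Triton, which keep that background low. Omitting detergent from the washes does not undo this, as they still remove unbound lysate. Specific binding normally enriches a protein far more than threefold over such sticking. The first Rac will therefore give the stronger band in the input, while the second dominates the eluates.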